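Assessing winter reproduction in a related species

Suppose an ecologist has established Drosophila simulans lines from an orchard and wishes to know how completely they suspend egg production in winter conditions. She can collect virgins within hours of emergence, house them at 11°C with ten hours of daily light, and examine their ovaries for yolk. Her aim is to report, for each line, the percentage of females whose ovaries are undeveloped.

Most investigators would first chill the flies for a couple of months and dissect once, reasoning that a long exposure gives the fullest arrest. The close relative D. melanogaster shows why this can fail. In such conditions about half its females form yolk within two weeks. Yolk becomes rarest around the third week, probably through resorption, and returns in about half by the sixth to ninth week of uninterrupted cold. An early or late sample can miss deep arrest entirely.

Those figures have a narrow evidence base and may not apply to D. simulans. They are a reason to measure its curve before choosing an endpoint.

First, set up enough flies to sample every line at transfer and after 1, 2, 3, 4, 6 and 9 weeks. Each date needs at least four independent groups of about ten.

Second, classify a female as yolky when any egg chamber has reached stage 8. Note the most advanced stage and any degenerating chambers. Keep the cutoff fixed, since changing it changes the curve. Newly emerged females and females kept for a week at 25°C serve as negative and positive references.

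Third, plot the yolky proportion p against time, with standard error sqrt(p(1−p)/n) for n females. Forty flies leave a 95% margin of roughly 15 percentage points near 50%, and vial variation adds to it, so small dips deserve little weight.

Fourth, identify when each line has the least yolk. Report the undeveloped percentage at that time, the time itself, and whether yolk later returns. Extend sampling if incidence is still falling at the last date.

Finally, warm spare females at three weeks, and again at the observed minimum if it differs. Mature eggs confirm that the arrest is reversible. The conclusions apply to this combination of age, temperature and day length, and do not distinguish the influence of cold from that of light.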